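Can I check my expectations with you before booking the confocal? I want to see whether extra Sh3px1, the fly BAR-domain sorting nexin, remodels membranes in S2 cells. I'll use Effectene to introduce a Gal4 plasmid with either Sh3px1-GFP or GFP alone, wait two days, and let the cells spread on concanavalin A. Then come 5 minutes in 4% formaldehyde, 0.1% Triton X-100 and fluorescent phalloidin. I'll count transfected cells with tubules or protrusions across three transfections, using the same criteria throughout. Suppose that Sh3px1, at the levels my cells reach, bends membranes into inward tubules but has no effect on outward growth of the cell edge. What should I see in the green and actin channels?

Let's start with what each channel reports. Green shows where the protein sits, so a membrane tubule coated with Sh3px1 becomes a bright line even though its width is below our resolution. Phalloidin shows the cell edge independently. On concanavalin A, S2 cells spread into flat discs with an actin-rich rim, which makes inward and outward structures fairly easy to separate.

Could GFP be responsible for the shapes? A tag can hinder BAR-domain packing or encourage clustering, and GFP alone would not control for that. But to change our answer it would have to abolish tubulation or create a new outward activity. BAR proteins generally tubulate well as GFP fusions, and GFP's weak self-association is much more likely to alter the extent of tubulation than its direction. A monomeric GFP makes this a smaller concern still.

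Could we lose the tubules during preparation? Five minutes is a short fixation, and Triton removes lipid, but we are imaging a dense protein coat in a thin cell, which formaldehyde should crosslink quickly. With fixation preceding the detergent, we might lose some soluble GFP or see some beading of tubules, but wholesale loss is unlikely.

So we should see green lines and puncta inside the Sh3px1-GFP cells, some running inward from the plasma membrane and probably most obvious in brighter cells. GFP alone should be diffuse through the cytoplasm and nucleus. In the actin channel, both groups should have similar spread outlines and lamellae, with the same background of occasional protrusions. Some actin may decorate the internal tubules, which would not indicate outward growth. We should record tubules and protrusions in separate columns, expecting the first to rise and the second to stay at control levels. Go ahead and book the confocal.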